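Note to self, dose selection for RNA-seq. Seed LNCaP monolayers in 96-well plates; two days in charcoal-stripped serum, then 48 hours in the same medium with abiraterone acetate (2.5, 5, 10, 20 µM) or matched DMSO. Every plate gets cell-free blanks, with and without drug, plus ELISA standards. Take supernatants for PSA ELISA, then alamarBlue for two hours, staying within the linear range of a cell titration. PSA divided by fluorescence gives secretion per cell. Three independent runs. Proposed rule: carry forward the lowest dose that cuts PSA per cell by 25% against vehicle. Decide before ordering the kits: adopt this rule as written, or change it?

The rule depends on a ratio, and a 25% fall can come from either half of it. Unchanged PSA with fluorescence up by a third would pass. Equally, a real fall in secretion could vanish if fluorescence per cell fell with it.

Which problems does the design already handle? Matched DMSO covers the solvent, and cell-free blanks with drug reveal direct fluorescence or chemical reduction of the dye. Collecting supernatants first keeps alamarBlue out of the ELISA. Stripped serum will lower baseline PSA, but LNCaP cells generally still secrete some, and the standards will show whether it is quantifiable.

Does the titration make fluorescence a cell count? Only for cells in the metabolic state of those titrated. AlamarBlue measures cellular reducing activity, and 48 hours of abiraterone acetate could change that activity per cell. Androgen signalling regulates LNCaP metabolism, and a steroidal compound at up to 20 µM may also have effects on mitochondria and redox enzymes. Cell-free blanks cannot show this, and three runs would simply reproduce the bias. I cannot predict its size or direction, but the threshold is modest enough that it could change the selected dose.

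Would that matter for mere dose selection? Yes, because the RNA-seq could then be spent on a dose that alters metabolism without reducing secretion, or on an unnecessarily high dose dominated by stress responses. A denominator independent of reducing activity costs little and can come from the same wells.

I would change the rule before ordering. After collecting supernatants, fix the cells, stain with Hoechst and count nuclei in place of the alamarBlue step. Since LNCaP cells detach easily, add fixative gently to the remaining medium before any washing, so that handling losses do not distort the count. Then carry forward the lowest dose that reduces PSA per counted cell by at least 25% against vehicle across the three runs.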